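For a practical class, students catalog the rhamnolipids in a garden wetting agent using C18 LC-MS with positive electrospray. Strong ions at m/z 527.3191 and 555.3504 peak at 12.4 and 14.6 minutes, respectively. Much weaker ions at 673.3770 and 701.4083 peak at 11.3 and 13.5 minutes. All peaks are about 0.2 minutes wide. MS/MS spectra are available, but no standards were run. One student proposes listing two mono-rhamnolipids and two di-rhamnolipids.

**1. When would four such ions represent fewer than four compounds?**

That happens when some are made in the ion source. Di-rhamnolipids can lose rhamnose there, and mono-rhamnolipids can apparently gain it, although the evidence for gain is narrow and its mechanism is inferred. An ion formed by addition has the correct formula and can show sugar losses, so accurate mass and MS/MS cannot establish that the compound was in the bottle. The warning sign is a weak heavier ion sharing the apex and shape of its mono-rhamnolipid partner, with no peak of its own. That pattern calls for a provisional mono-rhamnolipid assignment, checked with standards or by NMR after purification.

**2. Does that concern apply to the wetting agent?**

It does not. First, pair the ions that differ by one rhamnosyl residue, 146.0579 Da. This puts 527.3191 with 673.3770 and 555.3504 with 701.4083. Next, overlay the extracted ion chromatograms for each pair and compare their apexes. Each heavier ion arrives 1.1 minutes before its partner, a gap of more than five peak widths. A mono-rhamnolipid still on the column cannot be generating ions in the source. The order is also the usual one for genuine pairs on C18. Low intensity is no reason to reject a resolved peak, and no dilution or cone voltage experiments are needed to count all four.

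**3. How should the student finish the catalog?**

She should assign the chains from the MS/MS spectrum taken at each compound's own apex. A loss of 170.131 Da indicates a terminal saturated C10 unit, and the other chain follows by difference. As sodium adducts, the masses fit Rha-C10-C10, Rha-Rha-C10-C10 and the corresponding pair with one C10 and one C12 chain, subject to that check. She should then report all four with their masses and retention times, as she proposed. Each name is putative because neither a standard nor NMR has confirmed it.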